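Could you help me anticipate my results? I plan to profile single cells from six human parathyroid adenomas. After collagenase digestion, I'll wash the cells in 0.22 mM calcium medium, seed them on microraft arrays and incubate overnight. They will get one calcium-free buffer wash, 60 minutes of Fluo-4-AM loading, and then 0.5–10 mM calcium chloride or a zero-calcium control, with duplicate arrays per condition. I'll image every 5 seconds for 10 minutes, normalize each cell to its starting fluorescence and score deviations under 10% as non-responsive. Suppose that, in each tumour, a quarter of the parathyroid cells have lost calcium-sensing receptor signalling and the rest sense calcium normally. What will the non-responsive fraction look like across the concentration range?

I start with what a normal parathyroid cell would do. Its calcium signal depends steeply on extracellular calcium, so a cell with a working receptor will still look silent at a dose below its threshold. Only the high doses can separate the two populations.

Could poor dye loading create false non-responders? Normalizing each cell to its own baseline largely cancels differences in uptake, and a real Fluo-4 response is often a doubling or more. A cell would have to be barely above background for that to shrink below 10%, which should be uncommon after an hour of loading.

I also wonder about depleted stores. Overnight at 0.22 mM still leaves extracellular calcium roughly a thousand times the cytosolic level, and one calcium-free wash is brief. An hour of calcium-free loading could lower the stores, but silencing a cell would require losing both release and receptor-driven influx. Severe depletion would instead tend to cause calcium entry on add-back, even in defective cells. I expect modest effects, though near-universal responses at 0.5 mM would make me revisit the loading buffer.

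Then there is the denominator. Digests contain some endothelial, stromal and blood cells, which will mostly be silent. If they made up a tenth of the scored cells, the floor would move from 25% to about 33%, without changing the curve's shape.

So I expect a falling, roughly sigmoid curve. Nearly all cells should be non-responsive at zero and most at 0.5 mM, with a steep drop over roughly 1–3 mM and a plateau by about 5–10 mM. That plateau should sit near a quarter, probably somewhat above it unless you count only identified parathyroid cells. I would estimate the defective fraction from that plateau in each tumour.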